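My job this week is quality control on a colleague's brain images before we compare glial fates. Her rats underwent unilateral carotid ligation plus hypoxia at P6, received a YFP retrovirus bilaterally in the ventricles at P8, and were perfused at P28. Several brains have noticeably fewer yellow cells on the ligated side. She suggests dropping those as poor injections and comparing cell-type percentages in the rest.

The virus went in just two days after the insult, when its main targets, cycling progenitors, were probably depleted. Expansion of the scarce stem cells wouldn't compensate. Sparse labeling is therefore expected, and discarding those brains could remove the worst injuries.

I'll exclude only on independent evidence, such as a misplaced needle track. Within matched regions, I'll multiply each fate's ligated-to-unligated percentage ratio by the corresponding ratio of YFP totals to get its change in number. The effect isn't widely documented, so I'll ask for hypoxia-only shams to check our injection symmetry.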